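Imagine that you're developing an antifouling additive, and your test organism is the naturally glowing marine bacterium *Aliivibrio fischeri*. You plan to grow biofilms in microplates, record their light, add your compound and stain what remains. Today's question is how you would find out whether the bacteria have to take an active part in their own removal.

That light comes from a reaction fueled by the cell, so it gives you a rough view of metabolism. Use it to check your inhibitor. You might trust 0.1% sodium azide because it preserves reagents, but a 24-hour *Salmonella* Typhimurium biofilm takes around 6% for two hours to go dark. I can't give you the number for our marine organism.

So try 0.5–10% beside plain medium, read every fifteen minutes, and take the lowest, briefest exposure that abolishes the glow. Remember that azide is a serious poison, and keep it out of acids and sinks. Add compound or vehicle, leaving azide in some wells and removing it from others, and stain after two and four hours. Run equimolar sodium chloride through both measurements, and count survivors.

In *Salmonella*, that high dose stops the dispersers JG-1 and M4 until you take it away. Why? Most likely it halts respiration, and dispersal needs working cells. But it is also nearly molar salt, which may share the responsibility.

If salt alone does what azide does, choose a low-salt arrest. If it doesn't, proceed with a dose that both darkens your biofilm and reversibly stops a disperser known to need active cells.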